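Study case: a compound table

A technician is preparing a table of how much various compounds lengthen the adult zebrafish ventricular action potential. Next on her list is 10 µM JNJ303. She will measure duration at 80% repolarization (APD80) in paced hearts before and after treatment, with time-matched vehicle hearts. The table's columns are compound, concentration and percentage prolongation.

**1. When does JNJ303 mislead in zebrafish?**

It misleads when prolongation is attributed to IKs, because this concentration barely blocks expressed zebrafish Kv7.1/KCNE1.

**2. Does that affect her table?**

No. Her columns record how much the action potential lengthens and name no current. APD80 with time-matched controls measures that regardless of the drug's target.

**3. How should she proceed?**

She should calculate 100 × (final APD80 − baseline APD80) / baseline APD80 for each heart, subtract the vehicle group's mean change from the treated group's, and enter the result as planned.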